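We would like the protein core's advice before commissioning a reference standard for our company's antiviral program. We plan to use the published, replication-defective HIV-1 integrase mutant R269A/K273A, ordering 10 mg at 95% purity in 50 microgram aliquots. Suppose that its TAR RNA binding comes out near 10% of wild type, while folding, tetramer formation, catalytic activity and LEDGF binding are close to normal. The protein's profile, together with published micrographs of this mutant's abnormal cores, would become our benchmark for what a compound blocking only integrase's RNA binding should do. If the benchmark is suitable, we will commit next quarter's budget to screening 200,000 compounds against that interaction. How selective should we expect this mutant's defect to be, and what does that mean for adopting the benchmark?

What does the profile establish? Near-normal folding, tetramers, catalysis and LEDGF binding argue against a generally damaged protein. Could impurities explain the result? A 5% contaminant is unlikely to remove most RNA binding while sparing everything else. Among the functions tested, I would call the defect selective.

But do those tests cover what happens in the micrographs? They examine purified protein, whereas cores form in a crowded, maturing virion. The mutation removes two positive charges from the C-terminal region, which has several partners. It might also disturb assembly beyond tetramers, or contacts with capsid or reverse transcriptase. Every listed control could look normal despite that. LEDGF, for instance, binds mainly the catalytic core.

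Don't the abnormal cores confirm the mechanism? They fit it, but similar cores arise from integrase mutations that impair multimerization and from allosteric inhibitors that aggregate the protein. Morphology cannot tell me that RNA binding alone was lost.

Would a selective compound have to resemble the mutant? I see no guarantee. The mutation is present in every copy from Gag-Pol synthesis onward, while a compound leaves those side chains intact, may occupy only some sites, and must compete with concentrated genomic RNA rather than a short TAR fragment. The benchmark could therefore reject a real RNA-binding blocker, or favor a compound producing similar cores by another route.

I would use the mutant as a low-binding assay control, but would not adopt it as the definition of RNA-only inhibition or commit the screening budget on that basis. I am confident that the evidence leaves selectivity in virions unproven, though an additional defect is only a plausible risk. Before ordering the full 10 mg, I would compare a small batch with wild type for higher-order assembly and for capsid and reverse transcriptase binding, with and without RNA.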